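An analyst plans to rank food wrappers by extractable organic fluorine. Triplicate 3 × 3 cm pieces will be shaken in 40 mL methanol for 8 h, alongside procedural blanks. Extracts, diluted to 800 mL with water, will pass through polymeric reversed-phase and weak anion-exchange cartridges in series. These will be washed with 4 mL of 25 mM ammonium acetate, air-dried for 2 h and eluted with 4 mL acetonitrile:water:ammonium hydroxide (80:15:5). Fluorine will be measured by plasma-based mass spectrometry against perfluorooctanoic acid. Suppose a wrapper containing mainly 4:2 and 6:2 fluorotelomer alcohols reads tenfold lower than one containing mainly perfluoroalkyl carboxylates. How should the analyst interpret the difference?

Let's follow the fluorine through the cartridges. Methanol should extract both classes, and dilution leaves us with 5% methanol. The carboxylates are then held as involatile anions. The fluorotelomer alcohols are neutral, volatile and held only by reversible sorption.

Now we dry for two hours. At a rough 1 to 5 L/min, we pull 120 to 600 L of air through a bed of about a millilitre. With vapour pressures of roughly tens to hundreds of pascals, these alcohols could saturate each litre with milligrams, while a small wrapper piece probably supplies micrograms. Sorption slows evaporation considerably, but we have an enormous excess of air. Heavy loss is likely, especially of 4:2, and could account for a tenfold gap. The blanks cannot reveal a loss.

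We should not read the result as tenfold less extractable organic fluorine. The method probably under-recovers the alcohol-rich wrapper, whose true content could equal or exceed the other's. Before ranking them, the analyst should spike both alcohols and a carboxylate before extraction, compare recoveries with and without prolonged drying using each compound's own standard, and measure the alcohols directly in the methanol extract by GC-MS.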